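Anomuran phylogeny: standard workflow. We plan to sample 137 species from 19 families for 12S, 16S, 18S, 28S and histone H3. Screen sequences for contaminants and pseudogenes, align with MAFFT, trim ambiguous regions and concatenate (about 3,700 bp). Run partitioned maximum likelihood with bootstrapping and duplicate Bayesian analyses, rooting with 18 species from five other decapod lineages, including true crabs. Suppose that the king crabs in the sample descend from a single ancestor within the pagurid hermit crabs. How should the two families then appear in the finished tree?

Likelihood and Bayesian analyses group sequences according to their inferred history of substitutions, without regard to family names or body shape. Under the usual reversible models, they estimate an unrooted tree, and the outgroups locate its base. A lineage that arose inside another group therefore appears among that group's branches, however different its members now look. Here, the faster mitochondrial 12S and 16S genes help resolve close relationships, while the nuclear genes contribute mainly at deeper levels.

Could the choice of outgroups distort this picture? Distant outgroups can attract long branches and rearrange the earliest splits in Anomura. To undo the nesting, however, they would have to pull the king crabs away from their closest pagurid relatives, or place the root within that part of the tree. Neither is likely for a comparatively young group sampled alongside its relatives and separated from the base by several nodes. Using 18 species from five lineages, including true crabs, the sister group of Anomura, also breaks up the long outgroup branch. A shift of the root among the deep anomuran branches would leave the nesting intact.

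The king crabs, Lithodidae, should therefore form a single clade nested within Paguridae, probably with high bootstrap support and posterior probability. Their sister group will be a subset of the pagurids, with other pagurids branching off earlier, although five genes may not settle exactly which genus is closest. Lithodidae will be monophyletic, and Paguridae will be paraphyletic, because the smallest clade containing all the pagurids also contains the king crabs.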